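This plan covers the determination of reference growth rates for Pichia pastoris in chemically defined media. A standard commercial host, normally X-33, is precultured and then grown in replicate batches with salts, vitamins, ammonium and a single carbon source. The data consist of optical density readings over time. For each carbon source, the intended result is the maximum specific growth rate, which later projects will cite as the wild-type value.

**Strain.** Values designated wild type shall be obtained with Y-11430 (CBS7435). X-33 does not qualify, since it carries the defective His4 variant C557G and more than 70 further mutations from its parent, GS115.

**Medium.** Whenever X-33's maximum is sought, filter-sterilized L-histidine shall be present from preculture through the measured batch. Its His+ label establishes only that growth without histidine is possible. That growth is slow, so an unsupplemented assay risks blaming the carbon source for a biosynthetic limit.

**Dose.** Start at 40 mg/L and increase as needed to provide about 15 mg per gram of expected dry biomass. For glucose, assume 0.5 g of biomass per gram.

**Estimation.** Run replicates at zero, single and double dose, ideally with the ancestor alongside. Regress hourly ln(OD) on time, excluding lag and slowdown. Compute the fractional bias, 1 − µ(without)/µ(with), for each condition, as no general figure is established.

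**Acceptance and reporting.** A dose is adequate once doubling it leaves µ unchanged. State strain and dose with each result, and treat residual differences between strains as possible effects of the other mutations.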